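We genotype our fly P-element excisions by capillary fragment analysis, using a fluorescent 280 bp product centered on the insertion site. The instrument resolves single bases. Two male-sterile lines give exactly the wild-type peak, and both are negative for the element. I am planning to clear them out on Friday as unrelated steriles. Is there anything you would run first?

Yes, sequence the locus. Your instrument sizes only those 280 bases, and excision lines can harbor very small indels 1–2 kb away. From homozygous males, amplify overlapping pieces across the promoter, complete transcript and at least 2 kb of each flank. Read every piece alongside the parental insertion stock and background strain, then recheck mutant-specific changes with a new PCR, however minor they seem. Nobody knows how common these lesions are, so also test fertility over a spanning deficiency. Sterility there implicates your locus, while fertility supports an unrelated mutation.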